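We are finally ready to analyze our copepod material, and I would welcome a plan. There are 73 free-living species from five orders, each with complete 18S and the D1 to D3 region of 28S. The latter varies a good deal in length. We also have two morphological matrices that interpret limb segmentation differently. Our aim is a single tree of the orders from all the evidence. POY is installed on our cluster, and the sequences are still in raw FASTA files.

Ribosomal genes come to differ in length because peripheral loops and helices tolerate insertions and deletions, while the core keeps its fold. If you submit everything unaligned, POY can reposition even core nucleotides to suit either limb interpretation. Both matrices might then seem compatible with the genes, even at equal costs.

Your main job is therefore to establish homology before searching.

1. Fit the sequences to secondary-structure templates, order by order, and then reconcile the orders. Resolve uncertain folds with RNAalifold or Mfold, seeking compensatory changes in stems.
2. Freeze the columns you trust across all species using the prealigned option. Preserve gaps, treat them as a fifth state, and use equal costs.
3. Make a separate unaligned fragment for every uncertain loop, expanding or contracting stem, and slipped pairing. Combine a variable stem tip with its loop, since bases can pass between them.
4. Keep non-homologous material apart. Different helices' insertions and alternative structures need different fragments. Record helix presence as a single character, and remove nucleotides of novel helices with no counterpart.
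5. Search all partitions jointly, once per matrix, weighting morphology one.
6. To test other sequence costs, change only those of the ambiguous fragments. Morphology's weight becomes the molecular tree length under those costs divided by its equal-cost length. Prefer the smallest (C − S) / C, where C is combined length and S is the sum of separate partition lengths.
7. Present Bremer support. Fragment resampling cannot be compared with site resampling, and neither support measure covers alignment uncertainty.

Finally, analyze the frozen sites, all molecules and each matrix alone, and repeat both combined searches unconstrained. Be wary if swapping matrices alters implied alignments and erases a strong molecular clade. Lower unconstrained costs are expected and prove nothing. Support for this approach is still thin and concerns only stability. It fixes your alignment errors in place and leaves ambiguous regions open to morphological influence.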